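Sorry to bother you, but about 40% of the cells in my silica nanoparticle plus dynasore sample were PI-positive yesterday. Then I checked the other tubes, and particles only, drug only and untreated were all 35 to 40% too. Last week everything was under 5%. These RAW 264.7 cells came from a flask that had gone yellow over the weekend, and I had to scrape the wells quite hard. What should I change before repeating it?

Start with a healthy culture and harvest more gently. Your untreated cells were just as PI-positive as the rest, so the overgrown flask and hard scraping are the likely causes. I'd set yesterday's uptake data aside, since even the survivors were stressed.

Split the cells into fresh medium and give them two passages, keeping them below about 80% confluence. Look for at least 90 to 95% viability by trypan blue before plating, and seed more thinly before weekends. If the yellow medium was also cloudy, or you see microbes, discard the flask and thaw a new vial. Do the same if they haven't recovered within a week.

To harvest, rinse with calcium- and magnesium-free PBS, leave the cells in cold PBS with 2 to 5 mM EDTA for 10 to 15 minutes, then pipette them off. Use a soft cell lifter lightly on any that remain. If they still cling, try Accutase or plates that aren't tissue-culture treated. Keep the suspension on ice with 1 to 2% serum, add PI shortly before reading, and run it promptly.

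Before the full repeat, try a couple of spare untreated wells. Stain one with PI while the cells are still attached, and the other after harvesting. Death in the attached well points to the culture or incubation conditions, while death only after lifting points to the harvest. Once you're back near 5%, repeat with the same particle and dynasore doses and all four conditions.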